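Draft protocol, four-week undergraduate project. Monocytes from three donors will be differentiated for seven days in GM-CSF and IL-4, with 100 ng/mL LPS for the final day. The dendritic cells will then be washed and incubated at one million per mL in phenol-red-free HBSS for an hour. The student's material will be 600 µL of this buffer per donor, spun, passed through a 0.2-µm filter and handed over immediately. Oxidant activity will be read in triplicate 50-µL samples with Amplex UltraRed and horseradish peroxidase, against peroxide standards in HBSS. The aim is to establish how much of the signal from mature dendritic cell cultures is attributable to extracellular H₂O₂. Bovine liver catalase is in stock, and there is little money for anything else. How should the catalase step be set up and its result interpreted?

Peroxide released during the hour is exposed to cells that also consume it, so the buffer holds what remains at harvest. That would undermine a claim about total production, but the aim is only to attribute the signal. After spinning and filtration, no cells remain to respond to catalase or to contaminants in it, and any superoxide will already have decayed, largely to peroxide. Washing and plain HBSS remove most interference from serum, pyruvate and phenol red, while immediate handover limits loss.

Added catalase therefore meets a fixed pool of peroxide in a near-neutral salt solution, where it works well. If it arrived together with the detection mix, horseradish peroxidase would compete for that peroxide and form a fluorescent product that catalase cannot reverse. Adding catalase first removes the competition. Its high apparent Km is no obstacle, since removal at low concentrations is first order and ample enzyme clears the pool within minutes. Other stable oxidants and reagent background should largely persist, which is the distinction required. A heat-inactivated control would add little, as denatured haem protein is not necessarily inert in this assay.

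The conventional paired comparison can be used with high confidence. For each donor, two 200-µL portions should receive equal small volumes of either fresh catalase in HBSS, at a typical final activity of 500 U/mL, or HBSS alone. After 15 minutes at room temperature, each supplies three 50-µL wells, read with HBSS blanks and standards diluted in the same way. The blank and highest standard should also be run with catalase, to supply the matching background and confirm that the stock removes peroxide completely.

After each blank is subtracted from its matching samples, the fraction attributable to H₂O₂ is the untreated signal minus the catalase-treated signal, divided by the untreated signal, provided the latter is clearly above background. It should be reported for each of the three donors with the equivalent concentration at harvest, and any remainder described as catalase-resistant signal of unidentified origin.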